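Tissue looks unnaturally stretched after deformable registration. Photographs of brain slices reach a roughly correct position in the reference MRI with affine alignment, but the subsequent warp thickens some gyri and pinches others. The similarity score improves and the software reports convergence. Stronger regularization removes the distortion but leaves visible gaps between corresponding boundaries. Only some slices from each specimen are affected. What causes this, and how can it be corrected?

Most likely, the affected slices are being matched to the wrong surface through the MRI. If a slice was cut obliquely or bent afterward, its anatomy differs from that of the resampled plane, and a 2D warp can only match the two by distorting gyri. The score still improves because it measures image resemblance, while stronger regularization exposes the original mismatch.

To check, scroll up to a centimeter either side of the affine position. If different parts of the photograph match at different depths, refit position and tilt in 3D using sulcal fundi, ventricular corners and other landmarks, with good neighboring slices as constraints. Allow a gentle bend through the plane if needed. Where the hemispheres match separate planes, they probably slid front to back during cutting, leaving a step that one smooth surface cannot follow. Fit each with its own 3D MRI mask, then blend the transforms and check the callosum.

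The next possibility is that tissue moved or tore during handling. Suspect this if the gaps cluster around a detached temporal lobe, opened fissure or collapsed ventricle. A smooth warp cannot represent those breaks, so register displaced pieces separately and mask out damage.

If the anatomy corresponds and the slice is intact, inspect the masks and contrast. Cortex visible beyond the cut face, meninges and glare can all attract the warp to false edges. Segment only the cut face, and use modality independent neighborhood descriptors (MIND), mutual information or matched gray and white matter labels.

Then rerun the warp conservatively, optimizing in-plane and through-plane displacements together so that depth changes can replace false stretching. Leave room for 7 mm or so in depth. For a B-spline, start with control points about 20 mm apart and refine to 10 mm only if needed, keeping a bending penalty. Choose settings by the error at landmarks left out of the fit, and inspect the Jacobian determinant. Values at or below zero mean folding or collapse, and tissue values outside roughly 0.7 to 1.4 deserve a look.

For slices that still fail, keep the stiffer result and record its error, or fit locally around the region you need. A small residual gap is safer than distorted cortex.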